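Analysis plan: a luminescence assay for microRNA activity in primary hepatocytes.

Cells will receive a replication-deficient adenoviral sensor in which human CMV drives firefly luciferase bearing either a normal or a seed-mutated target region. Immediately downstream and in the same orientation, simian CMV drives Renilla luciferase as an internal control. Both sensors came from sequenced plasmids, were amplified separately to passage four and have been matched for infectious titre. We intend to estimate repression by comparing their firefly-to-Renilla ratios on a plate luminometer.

The firefly gene sits between two related promoters in a genome that has been repeatedly replicated. Human and simian CMV can recombine even at about 61% identity, removing almost all of an intervening gene in as few as three passages. The product would keep Renilla and remain infectious. Normalising to Renilla would therefore make missing firefly DNA look like repression, and the mutant control cannot be trusted to cancel this because separately grown stocks may lose different amounts.

Each stock will pass through the following steps before luminescence is interpreted.

1. We will map a genome with one hybrid promoter joined to Renilla, and pick digests that separate it from the full sensor. One digest will release firefly on its own fragment.
2. We will extract DNA from purified passage-four particles and run its digests beside those of the matching plasmid. New bands, or a firefly band weakened against the backbone, will indicate deletion.
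3. We will use quantitative PCR to determine (firefly/backbone in virus) divided by (firefly/backbone in plasmid). This will be reported as the maximum intact proportion. Until then, we will allow that intact sensors may be a small minority.
4. If either stock shows substantial loss, we will remake both with human CMV driving firefly and EF1α driving Renilla, with different polyadenylation signals. A possibly dimmer control is an acceptable price for unrelated promoters. Splitting the reporters between two vectors is an option only if delivery to the same cells is unnecessary.
5. With verified stocks, we will calculate repression as 1 minus (normal sensor ratio / mutant sensor ratio), after background subtraction, for each hepatocyte preparation.

Little is known about how the loss varies between transgenes, and success with EF1α in one vector does not guarantee it in another. Rebuilt sensors will therefore undergo the same DNA checks.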